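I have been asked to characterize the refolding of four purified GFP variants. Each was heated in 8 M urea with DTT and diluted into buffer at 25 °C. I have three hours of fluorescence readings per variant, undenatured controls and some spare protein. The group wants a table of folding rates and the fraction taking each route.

Before I call every phase folding, I need to allow for immature protein, which can refold and then form its chromophore even though nobody deliberately reduced it. For GFP, this typically supplies 10–20% of recovery at about 0.02 min⁻¹. If I mistook it for the proline-limited phase, I would report that rate roughly eightfold too low.

I will correct for bleaching and fit three terms of the form Ai[1 − exp(−ki·t)], leaving the slowest rate, k3, free. I will keep that term only if the data support it.

Each variant also needs its own maturation rate. I will repeat the denaturation with 5 mM dithionite, dilute into aerated buffer without dithionite and fit one exponential to obtain kmat.

Where k3 matches kmat within uncertainty, my table will give A1/(A1 + A2) and A2/(A1 + A2) as folding fractions, with A3/(A1 + A2 + A3) listed separately as maturation. A mismatch would send me looking for aggregation or trapped intermediates. Even four matches leave the immature population inferred, so I should check whether removing oxygen suppresses the phase.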